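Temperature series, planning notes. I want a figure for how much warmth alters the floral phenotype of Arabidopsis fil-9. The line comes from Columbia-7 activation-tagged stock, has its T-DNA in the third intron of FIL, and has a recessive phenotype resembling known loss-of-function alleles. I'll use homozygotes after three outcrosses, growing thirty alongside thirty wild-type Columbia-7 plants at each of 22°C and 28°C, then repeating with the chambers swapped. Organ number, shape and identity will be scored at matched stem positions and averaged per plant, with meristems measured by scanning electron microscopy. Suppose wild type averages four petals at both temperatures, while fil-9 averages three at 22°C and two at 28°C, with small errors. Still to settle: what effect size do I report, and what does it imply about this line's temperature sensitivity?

Wild type at each temperature shows what warmth does to a normal flower, so the effect specific to fil-9 is the difference between the two genotypes' responses, the genotype-by-temperature interaction. Swapping chambers separates temperature from the quirks of either cabinet, and averaging per plant avoids counting flowers as independent replicates.

An intronic T-DNA can be spliced out, so could these plants retain some intact FIL message? They could, but the recessive phenotype resembling known loss-of-function alleles already indicates reduced function, and I am measuring how this line responds. Residual message would matter if I claimed that a complete null behaves this way. Even temperature-dependent splicing would be a mechanism for the line's sensitivity and would leave the measured effect unchanged.

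Wild type changes by 0 petals and fil-9 by −1, so I will report an interaction of −1 petal per flower for the 6°C rise. Its 95% confidence interval will come from a model of plant means with genotype, temperature, their interaction and run, and I will show both runs. Equivalently, the mutant loses a third of its petals relative to 22°C, and its deficit against wild type doubles from one petal (25%) to two (50%).

The fil-9 petal phenotype is therefore temperature sensitive, being already present at 22°C and clearly stronger at 28°C, across a range where wild-type petal number holds steady. Shape, identity and meristem size will each get the same comparison.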